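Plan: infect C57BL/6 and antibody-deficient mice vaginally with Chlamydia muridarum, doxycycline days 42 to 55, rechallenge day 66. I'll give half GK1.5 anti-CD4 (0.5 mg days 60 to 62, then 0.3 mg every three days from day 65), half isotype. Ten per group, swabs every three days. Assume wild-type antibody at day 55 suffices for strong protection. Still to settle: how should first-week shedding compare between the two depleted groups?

Assuming I culture the swabs, I'm counting viable organisms, so low shedding could reflect antibody protection or leftover drug. Doxycycline has eleven days to clear against a half-life of hours, and both strains receive it, so it shouldn't hide a difference.

Could losing CD4 help erode the antibody? Depletion will blunt the recall response, but it starts two months after priming, when established plasma cells no longer need that help. IgG itself has a half-life of roughly a week. Titres would have to collapse by days 69 to 72, whereas continued secretion should keep them near their protective day 55 level.

Residual tissue CD4 cells could protect both strains and narrow the gap, though this intensive regimen should leave too few to erase it. If antibody contributed nothing, both depleted groups would shed heavily and similarly.

I expect the depleted wild types to shed far less during the first week, as a rough estimate by two to three logs or more, with counts falling. Depleted antibody-deficient mice, lacking both main defences, should shed at close to primary-infection levels and stay high while depletion continues.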